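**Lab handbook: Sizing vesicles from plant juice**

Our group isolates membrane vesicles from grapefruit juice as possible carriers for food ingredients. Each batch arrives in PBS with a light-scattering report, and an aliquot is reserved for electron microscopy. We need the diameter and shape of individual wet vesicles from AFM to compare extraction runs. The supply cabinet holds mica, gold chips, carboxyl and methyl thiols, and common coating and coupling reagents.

A hurried measurement on gold with a carboxyl/methyl monolayer and EDC/NHS coupling could report vesicles at half their real diameter, even after volume correction. That chemistry sounds mild, yet it can flatten membranes and may burst vesicles or miss the large ones. The choice of support matters most.

1. Cover freshly cleaved mica with 100–200 µL of 0.01% (w/v) poly-L-lysine for 30 minutes to supply amines. Rinse thoroughly with PBS, pH 7.2, after this and every later incubation to remove unbound material.
2. Add 100–200 µL of 0.2% glutaraldehyde in water for 30 minutes to provide covalent anchors. This coating tends to give better coverage and taller vesicles.
3. Incubate about 15 µL of sample for 30 minutes. Use amine-free buffer, since free amines compete for anchors.
4. Image within a day under PBS, tapping with a cantilever near 0.1 N/m to limit compression.
5. Record height H and half-height width W for about 100 particles. Remove tip broadening with D = W cos θ − 2r(1 − sin θ), where r is tip radius and θ is tip half-angle. This approximation requires rounded particles much taller than r.
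6. Estimate suspension diameter as (D²H)^(1/3), which treats each vesicle as an ellipsoid of unchanged volume.
7. Plot H/D against that diameter, because round fragments can flatter the mean. A negative slope shows that bigger vesicles flatten more.
8. Compare with independent sizes from the batch, remembering that scattering overweights large particles. Sparse coverage with missing large vesicles suggests losses that no calculation repairs. Normal heights with excessive widths suggest aggregation.
9. If these checks fail, try another surface and keep the closer match. Our default rests on thin exosome evidence, and fully carboxylated or PEG coatings may behave differently.
10. Report shape as immobilized, because even this mica leaves H/D around 0.6–0.7.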